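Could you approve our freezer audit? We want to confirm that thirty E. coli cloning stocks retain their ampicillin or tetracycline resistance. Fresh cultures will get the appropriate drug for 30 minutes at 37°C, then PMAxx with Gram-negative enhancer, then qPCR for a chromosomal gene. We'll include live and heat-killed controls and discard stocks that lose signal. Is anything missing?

You are reading a treatment's effect through an intermediate event that it may also influence. When that happens, a vanished signal may say only that detection has changed. In macrophages, the calcium chelator BAPTA-AM stops the marker galectin-8 from reaching damaged internal membranes, so they look protected although they remain damaged.

Your intermediate event is dye crossing the envelope. If the antibiotic eases that passage in living cells, you will throw away good stocks.

Ampicillin followed by enhancer can suppress resistant E. coli to the heat-killed level, perhaps because stressed walls admit dye. Your controls never see ampicillin, so they cannot catch this. Tetracycline needs the enhancer, or susceptible cells pass as resistant. Your strains may differ, so expose a known resistant stock and its susceptible host to each drug, and stain with 25 µM PMAxx with and without 1× enhancer. Use whichever condition preserves only the resistant signal, include that exposed pair in every run, and confirm losses by broth microdilution before discarding anything.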